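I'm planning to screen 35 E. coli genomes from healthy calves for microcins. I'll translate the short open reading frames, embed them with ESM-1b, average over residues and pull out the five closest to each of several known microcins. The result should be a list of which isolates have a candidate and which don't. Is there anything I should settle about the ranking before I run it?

**Best answer:** Yes, settle the distance. Many scripts default to cosine, which in this kind of search can leave a real microcin outside the top five no matter which other microcin you query with. You could end up listing a carrier as empty.

Sort ascending by Manhattan distance, Σ|qᵢ − xᵢ|, or Euclidean distance, √Σ(qᵢ − xᵢ)², where q is the query vector and x is the candidate. Expect either to find the target about nine times in ten. Switch off normalization, because Euclidean distance between unit-length vectors gives you the cosine order again. Keep your several queries, and take all reading frames of 30–150 residues from both strands.

Labs have had differing results with this, so first put whole genomes with known microcins through your script under all three metrics, ignoring self-matches. If only cosine loses them from the top five, drop it. If it does just as well, you can keep it. If everything fails, inspect your extraction and embeddings. Screen the calf isolates once you have a metric that passes.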